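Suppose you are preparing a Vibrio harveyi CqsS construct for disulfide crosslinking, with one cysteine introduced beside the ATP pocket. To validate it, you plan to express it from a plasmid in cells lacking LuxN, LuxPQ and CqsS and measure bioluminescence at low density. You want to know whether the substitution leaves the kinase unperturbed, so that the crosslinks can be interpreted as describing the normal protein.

The cysteine sits beside the ATP pocket, where substitutions can weaken the kinase without changing the light output.

**1. Would full repression validate the construct?**

It would show only that the kinase is active. Plasmid-borne H324A and S374A repress fully in this strain, yet autophosphorylate far less than wild type when purified, judging by reproducible bands rather than rates. Their remaining activity is probably enough for the whole response.

**2. What measurement should you add?**

Purify the cysteine variant, wild type and inactive N320A in parallel. Incubate equal amounts with [γ-32P]ATP for the same times, separate them by SDS-PAGE, and compare the labeled bands relative to protein loaded. This reveals defects that the reporter misses, although it does not measure activity inside cells.

**3. How should you act on the results?**

If the cells stay bright, check expression before blaming catalysis. If they are dark but the band is faint, call the construct "impaired in vitro" and try another position. Proceed to crosslinking when both repression and labeling resemble wild type.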